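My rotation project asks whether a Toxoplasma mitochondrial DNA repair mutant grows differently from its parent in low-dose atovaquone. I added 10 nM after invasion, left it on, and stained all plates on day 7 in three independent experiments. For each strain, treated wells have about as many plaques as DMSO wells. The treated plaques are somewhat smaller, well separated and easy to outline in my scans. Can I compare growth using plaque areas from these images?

The thing to check is whether day 7 has left survivors uncounted. At micromolar atovaquone doses, a repair mutant can stay alive as clusters of vacuoles without making visible plaques that week. Blank treated wells would then be a reason to maintain the drug and wait until around day 12.

In your wells, both strains make as many plaques with drug as without it. The parasites that could form plaques are already accounted for, so go ahead with the scans you have.

Outline all plaques by the same rule, ideally with the strain labels hidden. Within each experiment, divide each strain's mean treated area by its own mean DMSO area, which allows for any baseline growth defect. Compare those ratios between strains, using the independent experiments as your replicates, and show the plaque counts too.

Present the result as relative plaque growth over seven days at 10 nM. It answers your low-dose question, although it does not tell you how either strain survives much higher concentrations.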